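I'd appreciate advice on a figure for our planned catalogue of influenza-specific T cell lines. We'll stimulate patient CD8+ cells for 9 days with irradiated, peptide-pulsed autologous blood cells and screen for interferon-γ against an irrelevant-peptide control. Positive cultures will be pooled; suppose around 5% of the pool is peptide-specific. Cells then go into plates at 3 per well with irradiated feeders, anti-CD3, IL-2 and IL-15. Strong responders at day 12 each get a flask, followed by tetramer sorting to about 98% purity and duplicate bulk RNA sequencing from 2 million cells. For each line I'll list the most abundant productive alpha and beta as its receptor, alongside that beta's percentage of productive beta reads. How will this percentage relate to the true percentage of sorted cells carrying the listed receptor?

The percentage measures a share of beta transcripts, so it reflects each clone's cell number multiplied by its receptor expression per cell. It contains no direct pairing information. If a line had no dominant clone, several betas would appear at substantial frequencies, and the top alpha and top beta could come from different cells.

Seeding three cells per well makes that worth considering, but the relevant founders are those whose descendants pass the tetramer sort. At 5% specificity, wells receive an average of 0.15 specific cells. With Poisson loading, about 14% receive any, and about 93% of those receive exactly one. Choosing strong responders may enrich somewhat for multiple founders, while failed or unequal growth and repeated sampling of the same expanded clone work the other way. Nonspecific companions and residual feeders are reduced to about 2% by sorting, and would need roughly five times as much beta RNA per cell even to contribute a tenth of the reads. That is unlikely for cells grown together or for dying feeders.

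A separate issue is that a minority of clones express two productive alphas, and the more abundant one need not be the chain that recognises the peptide. Both are present in the same cells, however, so this affects which pair should be used to rebuild the receptor much more than the fraction carrying the listed sequences. Two productive betas would split a clone's reads and understate its frequency, but that is uncommon.

For most lines, the beta percentage should therefore closely approximate the true percentage of sorted cells carrying the listed receptor, with both probably in the mid to high nineties and within a few points of each other. The figure is reasonable as planned, labelled as a percentage of productive beta reads. Lines with a substantial second beta or second productive alpha should have that chain listed and the pairing marked as provisional.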